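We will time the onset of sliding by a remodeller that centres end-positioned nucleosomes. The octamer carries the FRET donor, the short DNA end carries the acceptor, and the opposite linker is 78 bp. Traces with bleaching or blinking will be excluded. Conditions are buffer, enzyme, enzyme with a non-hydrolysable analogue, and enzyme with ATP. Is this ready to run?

Bleaching could mimic sliding, but you already exclude it. A label on a moving part can alter its motion, as when the NMR label ATSL restrains a carrier protein's arm, probably by docking on the protein. Dyes on entering DNA can apparently cause failed pulls and FRET resets, though reports are mixed, so those constructs need a gel comparison with unlabelled nucleosomes.

That obstruction requires the dye to enter the core. Centring draws in your long linker and carries the acceptor outward, so proceed as written.

1. Record all four conditions.
2. Compare traces within one octamer labelling class.
3. Time the FRET decreases that exceed those in your controls, which already cover changes from binding alone.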